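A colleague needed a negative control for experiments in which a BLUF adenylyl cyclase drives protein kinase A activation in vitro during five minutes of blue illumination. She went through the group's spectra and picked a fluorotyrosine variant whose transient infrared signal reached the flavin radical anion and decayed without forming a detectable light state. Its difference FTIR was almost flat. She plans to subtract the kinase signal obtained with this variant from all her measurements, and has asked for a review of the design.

The control will sit under a lamp for five minutes, yet it was chosen mainly for its response to a single excitation. Rare successful excitations add up when the signaling state lasts for seconds. A two-state estimate of its occupancy is f = ΦσI/(ΦσI + 1/τ), where Φ is quantum yield, σ is cross-section, I is photon flux and τ is lifetime. Her variant could approach wild-type efficiency, in which case she would subtract much of the very signal she wants.

The flat FTIR does not secure the choice. It reports only what changes between darkness and light, and misses molecules that are switched on in both. Those would be especially damaging in a negative control.

I would ask her to qualify the protein as follows.

First, she should compare its visible spectrum in the dark with one taken while her lamp is on. Even a slight red shift of the flavin warns that it may be active.

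Second, and most importantly, she should measure cyclase activity under that same continuous light, for this and any replacement candidate. Pyrophosphate release coupled to NADH consumption at 340 nm will serve.

Third, she should set its absolute dark rate beside that of wild type. An increase would suggest a pre-activated population.

Fourth, she should titrate ATP, fit v = kcat[E][S]/(KM + [S]), and report both constants and their ratio. A slower enzyme with a lower KM may keep pace with wild type when ATP is scarce.

Finally, she should verify the rates in reactions that are illuminated and quenched before the coupling reagents go in.

The variant may well prove inactive. Evidence for activity behind such spectra is sparse, and neither mechanism has been quantified. I would approve the control once it makes negligible product, lit or unlit, at her working ATP concentration.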